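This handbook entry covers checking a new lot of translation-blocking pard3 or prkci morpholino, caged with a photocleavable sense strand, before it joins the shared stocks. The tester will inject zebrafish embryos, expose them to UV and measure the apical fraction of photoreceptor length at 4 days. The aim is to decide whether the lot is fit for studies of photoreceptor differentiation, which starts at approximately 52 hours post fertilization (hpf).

1. Schedule UV for about 30 hpf. This matters most, because a good lot could look inactive if tested just before differentiation. Uncaging at around 42 hpf or later gives weak or absent phenotypes, an observation that is still anecdotal and unexplained.

2. Leave the lamp on for at least 20 minutes. Whether 10–15 minutes is sufficient remains unsettled.

3. Withhold UV from some injected siblings. They provide a baseline that includes any leakage from the cage.

4. Measure both groups at 4 days. Effective knockdown brings the apical fraction below half its usual value.

5. Section extra larvae, because rod loss is expected. About half disappear with pard3 and about three quarters with prkci.

6. Stain for the target if nothing changes, since shape alone cannot show whether protein was removed. If it persists, check injection and illumination and retest before blaming the lot.

Approve the lot when exposure at 30 hpf shrinks apical domains while preserving retinal layers and enough photoreceptors to measure.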